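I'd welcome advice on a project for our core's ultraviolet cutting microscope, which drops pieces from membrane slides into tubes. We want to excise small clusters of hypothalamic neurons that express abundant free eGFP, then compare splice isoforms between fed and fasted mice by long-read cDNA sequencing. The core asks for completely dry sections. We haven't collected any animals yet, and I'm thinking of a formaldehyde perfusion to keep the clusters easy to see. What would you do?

I would hold off on formaldehyde. It generally reduces both the amount and the quality of RNA, and long reads depend on intact transcripts. Ordinary snap-freezing tends to give a weak green signal, so I would start with sucrose and no fixative.

Bright eGFP microglia in mouse cortex can still be picked out after that treatment and full dehydration, and the sections have an RNA integrity number (RIN) above 8. My own suspicion is that the sucrose helps hold the signal in the tissue. Your neurons and membrane slides could behave differently, so run one spare mouse all the way through on the core's microscope.

1. Make up RNase-free solutions in phosphate-buffered saline. Perfuse 20 ml of the buffer alone, then 20 ml containing 20% sucrose.
2. Refrigerate the brain overnight in 30% sucrose.
3. Freeze it in −40 °C isopentane and keep it at −80 °C for at least a day and at most six months.
4. Section at 8 µm and −25 °C onto the membrane slides. These can wait up to two days at −80 °C.
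5. Confirm that the membrane tolerates xylene. Without letting the slides thaw, give them a minute in 70% ethanol, a minute in 95%, and a minute in each of two 100% baths. Finish with xylene twice, for five minutes each time.
6. Dry them under vacuum for an hour or longer.
7. Count recognisable neurons at 20× against the membrane's background, and measure RIN from the dried sections. Base your choice on these two checks.
8. Cut bright clusters within three hours of leaving the vacuum, with humidity controlled. Check for stray tissue and lyse after every session. Roughly 400 cells serve for ultra-low-input sequencing, but check your long-read kit's requirement.

Keep light fixation for the event that the clusters are invisible. If you can outline them confidently and RIN reaches about 8, prepare both feeding groups with sucrose alone.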